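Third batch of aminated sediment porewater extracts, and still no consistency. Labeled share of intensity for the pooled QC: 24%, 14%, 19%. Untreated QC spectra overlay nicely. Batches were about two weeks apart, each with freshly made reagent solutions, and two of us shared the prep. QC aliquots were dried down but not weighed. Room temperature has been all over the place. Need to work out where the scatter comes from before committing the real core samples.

The scatter most likely comes from the amination or cleanup, since the untreated spectra agree.

1. Temperature is my first suspect. Use a block at 25 °C and a fixed reaction time.
2. Unequal aliquots or residual water could change conversion. Dispense equal volumes from one mixed, DOC-measured stock and dry identically. Keep the reagent-to-sample ratio fixed, for the cores too, since both too little and too much reagent can lower labeling.
3. Reagents or handling may differ. Keep both hygroscopic solids desiccated, and standardize reaction pH and SPE rinses.

First reinject all three products together to exclude drift affecting the amines. Then have each person prepare triplicates at 18 and 28 °C with shared reagents. That separates temperature from operator; if neither matters, vary reagent bottle and aliquot amount, going both lower and higher to find the best ratio.

Commit the cores once two batches agree within about two percentage points, randomizing depths and including triplicate QCs in each batch.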